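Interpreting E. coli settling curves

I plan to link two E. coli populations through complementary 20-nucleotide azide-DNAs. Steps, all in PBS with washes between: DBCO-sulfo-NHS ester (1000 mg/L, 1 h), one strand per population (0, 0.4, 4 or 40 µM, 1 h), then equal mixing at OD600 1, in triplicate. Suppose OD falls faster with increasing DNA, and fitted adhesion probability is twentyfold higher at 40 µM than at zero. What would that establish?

Let's follow one cell. It is washed into PBS, spends an hour having its surface amines acylated, then another hour acquiring DNA. Without nutrients it barely grows, so it does not dilute its coating by division, and it probably swims less. Might starvation, repeated pelleting or the hydrophobic DBCO make it settle? They might, but our zero-DNA cells experience all of these too, so they set the baseline and cannot readily explain a rise with DNA dose.

Now we mix the populations. At roughly a billion cells per millilitre, our cell meets neighbours every few minutes, and about half carry the complementary strand. The salt in PBS supports pairing, and a typical 20-base duplex is stable at room temperature, especially when several hold one contact. Alone, the cell sinks less than roughly a millimetre an hour, while in a sizeable clump it sinks much faster. So the coating should still be there and working when we measure.

Could the DNA make it sticky without pairing? For that to explain our result, the coat would have to increase nonspecific sticking about twentyfold. Yet we are adding a hydrophilic polyanion to an already negative surface, while capping hydrophobic DBCO groups. PBS screens the repulsion but does not turn it into attraction, and we have added no calcium, magnesium or polycation to bridge the strands. We would expect unpaired DNA to leave sticking unchanged or reduce it, provided the sequences are not self-complementary.

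We would therefore have good evidence that the DNA coating drives dose-dependent aggregation, with hybridization between the populations much the likeliest cause. The twentyfold figure is an effective adhesion probability from the settling model, relative to DBCO-only cells, and does not measure bond strength. To demonstrate sequence specificity directly, we would add a same-strand or noncomplementary pair at 40 µM, expecting it to settle near baseline.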